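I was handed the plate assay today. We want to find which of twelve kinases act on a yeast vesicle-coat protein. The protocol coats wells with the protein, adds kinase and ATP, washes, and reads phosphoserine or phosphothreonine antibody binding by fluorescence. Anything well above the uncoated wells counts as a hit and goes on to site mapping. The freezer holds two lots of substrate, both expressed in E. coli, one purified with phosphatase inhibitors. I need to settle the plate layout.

Uncoated wells cannot tell me what the substrate brings with it. E. coli can phosphorylate foreign proteins on serine, threonine and tyrosine, and a plate reader will count that phosphate just as a blot would. All twelve kinases could look positive. I don't know how common this is, so I'll first check untreated substrate by blot and mass spectrometry.

I'll use a single lot throughout, since the inhibitors may have preserved more bacterial phosphate in one. Above all, every plate needs coated wells with ATP but no kinase. I'll also include no-ATP, inactive-kinase and no-substrate wells, and measure bound substrate in parallel wells.

Within the linear range, my score will be (phospho-signal / substrate) with kinase minus (phospho-signal / substrate) without kinase. A hit must repeat and must require both ATP and active enzyme.

Could I just dephosphorylate the stock? Some phosphate might survive, so I would still need the baseline, and I'd have to remove or inhibit the phosphatase.

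For mapping, each hit goes in with untreated protein from that lot, and I'll count only sites that appear or rise.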